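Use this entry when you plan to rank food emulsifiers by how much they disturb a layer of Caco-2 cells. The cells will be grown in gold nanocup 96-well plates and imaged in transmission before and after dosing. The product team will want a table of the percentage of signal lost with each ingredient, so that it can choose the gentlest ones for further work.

A percentage loss is only as good as the signal before dosing, so secure that first. Bare gold with a light seeding is the easy choice, but it leaves little signal to lose. Caco-2 cells attach better and read higher on polyethyleneimine (PEI) than on bare gold, poly-L-lysine or collagen IV, with each coat at 100 µg/mL.

1. Qualify the surface on your first plate, since the outcome varies from lab to lab. Compare PEI, bare gold and your usual coat in triplicate at 10,000 and 20,000 cells for 48 hours. Adopt PEI if blank-corrected signal and coverage both rise and viability is good.
2. Coat sample wells and blanks with 50 µL of 100 µg/mL PEI for two hours at 37°C. Raising this to 1,000 µg/mL brings no extra signal.
3. Rinse twice with sterile water. Leftover free PEI harms cells, and that damage could be blamed on an ingredient.
4. Prepare uncoated or collagen-coated wells for every ingredient and the vehicle too, because it is unproven that PEI leaves treatment responses unchanged.
5. Seed 20,000 cells in 100 µL. With 10,000 or fewer, the signal is sparse and makes a poor denominator.
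6. Record the signal at 15-minute intervals and images hourly for 72 hours. Track the cells by subtracting each image's mean red-channel intensity in cell-free areas.
7. Confirm coverage in the images at the plateau, near 72 hours, and then dose both cells and matching blanks. Coverage doesn't demonstrate tight junctions, so don't call the result a barrier measurement.
8. Calculate the loss as 100 × (before − after)/before from blank-corrected readings, and subtract the vehicle's loss on the same surface to allow for handling.

Report the ranking for each surface separately, and advance the emulsifiers that are gentle on both.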